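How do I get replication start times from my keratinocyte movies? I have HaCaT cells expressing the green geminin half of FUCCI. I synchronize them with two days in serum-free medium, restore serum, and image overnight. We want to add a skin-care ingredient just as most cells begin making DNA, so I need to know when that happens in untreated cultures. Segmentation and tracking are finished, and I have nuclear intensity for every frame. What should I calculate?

The usual approach is to call the start of the green rise S-phase entry, but after starvation that can be too early. The rise tells you that APC/C-Cdh1 has stopped marking the reporter for degradation. Although this roughly matches the start of replication in cycling cells, starved and released MCF10A cells need about another hour before EdU is detectable. If yours behave similarly, you could dose cells that have yet to make measurable DNA.

That hour is thinly supported and comes from a different line, so get your own number.

1. Set up untreated released wells alongside wells that were never starved, and film both.
2. Once plenty of cells are entering S phase, pulse with EdU for 10–15 minutes. Fix straight away, stain, and pair each nucleus with its track.
3. Find the bend in each track by fitting F(t) = a + b·t + c·max(0, t − t0) around the start of the lasting rise. This is a sloping baseline plus a ramp beginning at t0. Use it on your existing movies too, because the offset depends on the detector.
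4. Bin by time between t0 and fixation. Try 20–30 minute bins with more than 50 cells apiece.
5. Plot the median EdU signal separately for the two conditions. Your offset, d, is where it rises above the median of dim G1 cells and remains higher.
6. Make sure the unstarved wells give roughly zero and that repeats agree. Look at single cells on a log axis too, as a median can hide early starters and very slow synthesis can be missed.
7. Compute t0 + d − serum addition time for your tracks, and choose the dosing time from that distribution.

Individual cells will scatter around this population correction. Recalibrate if you change reporter, follow a later cycle, or synchronize by confluence instead.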